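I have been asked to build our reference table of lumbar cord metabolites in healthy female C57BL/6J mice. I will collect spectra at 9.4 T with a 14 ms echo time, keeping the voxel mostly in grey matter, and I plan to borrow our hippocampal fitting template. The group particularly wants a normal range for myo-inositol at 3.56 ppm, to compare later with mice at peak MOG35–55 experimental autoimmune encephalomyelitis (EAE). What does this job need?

The 3.56 ppm signal arises from a glycine singlet lying over the myo-inositol multiplet. Relative to creatine, cord has roughly four times the brain's fitted glycine, so a template without it would inflate my myo-inositol range.

I need both in the basis set, and I must check their correlation to see whether they separate. Both should fit in healthy mice. At peak EAE, fitted glycine climbs about 30%, while myo-inositol usually fails to fit and might also climb, so a bigger peak won't prove gliosis. I'll tabulate each metabolite plus their sum, and use the sum wherever separation fails.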